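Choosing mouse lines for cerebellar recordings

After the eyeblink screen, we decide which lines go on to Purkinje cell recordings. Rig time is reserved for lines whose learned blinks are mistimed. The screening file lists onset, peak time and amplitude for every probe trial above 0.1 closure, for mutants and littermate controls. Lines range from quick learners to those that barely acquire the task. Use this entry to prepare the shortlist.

1. Do not rank lines by raw latency. Random small movements pass 0.1 and are overrepresented among weak learners' detections, distorting onset and peak. Such a ranking could send normally timed lines to the rig.

2. Plot amplitude against both latencies, using puff-free trials with flat baselines. This exposes the small, scattered events and shows whether mutants and controls overlap in size.

3. Base the shortlist on `latency ~ genotype + amplitude + factor(session) + (1|mouse) + (1|mouse:session)`, run for each latency. This step matters most because it compares blinks of like size. Leave amplitude uncentered, as centering within mice restores the bias.

4. Repeat above a cutoff that excludes the scatter, set with genotypes masked. Recalculate each mouse's latency standard deviation divided by its mean, because adjusting averages leaves variability inflated.

5. File the unadjusted estimate as well, since adjustment can conceal a defect affecting both size and timing.

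6. Advance lines whose difference holds among large, comparable blinks. Mark those with little amplitude overlap as unresolved, because the model cannot judge them reliably.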